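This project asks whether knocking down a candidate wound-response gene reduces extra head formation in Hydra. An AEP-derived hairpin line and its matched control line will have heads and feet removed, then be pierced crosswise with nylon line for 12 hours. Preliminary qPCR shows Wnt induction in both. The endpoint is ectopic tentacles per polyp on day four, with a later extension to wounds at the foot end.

We will first compare tentacle counts in parental AEP and identically wounded Basel. Basel and 105 form ectopic heads, whereas AEP is expected not to, although all three induce Wnt genes. Evidence for this difference is limited, so our pilot will decide. If only Basel responds, zero counts after knockdown will be uninformative, and we will move the perturbation into Basel. Wnt induction will never substitute for counts. For the aboral extension, we will remove the oral half after 12 hours of lengthwise threading, because its regeneration otherwise suppresses aboral heads.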